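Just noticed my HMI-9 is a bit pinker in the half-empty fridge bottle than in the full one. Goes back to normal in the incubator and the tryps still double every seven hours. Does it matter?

No, it doesn't matter, and you can carry on using the bottle. HMI-9 is buffered with bicarbonate, and the larger air space in a half-empty bottle lets more CO₂ escape from the liquid. The pH rises slightly and the phenol red turns pinker. In 5% CO₂ the gas dissolves again, which is why the colour comes back. A seven-hour doubling time is just what you want from bloodstream forms.

A few habits will keep it that way:

- Close the cap tightly and store the bottle in the dark. If you get through medium slowly, split new batches into smaller, well-filled bottles.
- Warm only what you need that day, because repeated warming ages the medium.
- Before cloning, thawing or recovering a transfection, give the medium 30 to 60 minutes in the incubator in a vented flask. Use your fresher bottle for those jobs too, since sparse or stressed cells are fussier and cysteine gradually oxidises in storage.

There's no need to adjust the pH, and adding acid would leave it too low once the medium has equilibrated. I'd only replace the bottle if it turned cloudy, stayed pinker than usual after a few hours in the incubator, or your doubling time began to creep up over successive passages.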